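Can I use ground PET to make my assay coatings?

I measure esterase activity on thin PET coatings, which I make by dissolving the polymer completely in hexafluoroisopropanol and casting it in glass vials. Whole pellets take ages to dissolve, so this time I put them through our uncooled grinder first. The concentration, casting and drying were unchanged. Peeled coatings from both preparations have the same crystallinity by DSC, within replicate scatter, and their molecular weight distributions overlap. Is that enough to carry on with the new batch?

Best answer: Yes, that is enough for your preparation.

An uncooled grinder is a concern when you feed amorphous PET powder directly to an enzyme. Grinding can shift some of the easily attacked mobile amorphous fraction into a more resistant rigid amorphous fraction while the crystallinity stays put. People using such powders should compare both fractions with their unground stock, working from how tall the heat-capacity step is at the glass transition.

The detail that settles your case is that you dissolve everything after grinding. Those fractions describe how chains are packed and constrained in a solid, and they do not survive in solution. Your coating builds its structure afresh as the solvent leaves, under the same conditions as before. Shortened chains could carry over, but your molecular weight data show no sign of them.

The grinder therefore gives you no reason to add another analysis. Record the crystallinity as you always do, keep the drying schedule fixed, and run the batch with your usual reference enzyme and enzyme-free blank.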